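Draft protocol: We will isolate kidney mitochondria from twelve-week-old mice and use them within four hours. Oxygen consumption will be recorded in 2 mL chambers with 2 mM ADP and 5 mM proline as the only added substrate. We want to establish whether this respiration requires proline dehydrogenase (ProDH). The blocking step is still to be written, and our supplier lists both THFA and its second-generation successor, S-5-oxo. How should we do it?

Comments: Masking by glutamate and malate would be the usual concern, but you are adding neither.

The unwritten step matters more, because your whole conclusion will hang on the response to a drug. An unchanged rate can mean either that the target is unimportant or that the drug failed to stop it. Being newer doesn't guarantee that a compound works in a given material.

Had you ordered the successor, you would probably see a steady rate and wrongly call the respiration independent of ProDH. For unknown reasons, 10 mM S-5-oxo has no detectable effect on proline-driven respiration in mouse kidney mitochondria, although it inhibits in liver. THFA works in both, so a failure of S-5-oxo cannot exclude the enzyme. These observations come from a single laboratory, so build in a direct check:

1. Titrate THFA at 2, 5 and 10 mM alongside a vehicle control. Keep proline at 5 mM, since it competes with the inhibitor.
2. Test the same doses on 0.25 mg mitochondria with 10 µg alamethicin, 1 µM cytochrome c and 10 mM proline in 50 mM phosphate, pH 7.4, for 30 minutes at 25 °C.
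3. Add half a volume of 10% trichloroacetic acid and a tenth volume of fresh 0.1 M 2-aminobenzaldehyde in 40% ethanol. After 30 minutes, read at 440 nm against a proline-free blank.
4. Attribute respiration to ProDH if THFA lowers both oxygen uptake and product formation.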